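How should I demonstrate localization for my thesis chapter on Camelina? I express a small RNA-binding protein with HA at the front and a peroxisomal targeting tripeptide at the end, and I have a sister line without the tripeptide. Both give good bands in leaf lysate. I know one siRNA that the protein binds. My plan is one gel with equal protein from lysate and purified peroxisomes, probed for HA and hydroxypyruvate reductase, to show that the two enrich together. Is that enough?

Build the figure around your siRNA, because the two proteins may well not enrich together. A tagged fusion can ferry RNA into peroxisomes efficiently and then be scarcely detectable in them, despite a heavy lysate band. Switching to an antibody against the protein may not help. Degradation and export are possible explanations, though neither has been shown.

Prepare organelles from your two lines side by side, taking RNA and protein from each preparation. Show that the siRNA is in both lysates, that hydroxypyruvate reductase is recovered about equally, and that the siRNA reaches the peroxisomes only when the tripeptide is present. Repeat this with independently grown plants. That pattern establishes delivery, although it does not tell you what fraction of the fusion entered.

Use two blots for the proteins. Give the HA blot more peroxisomal material than the marker blot, find the amount by titration, and put both amounts in the legend.

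The evidence comes from one laboratory working in Arabidopsis, so there is no standard loading factor to borrow for Camelina.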